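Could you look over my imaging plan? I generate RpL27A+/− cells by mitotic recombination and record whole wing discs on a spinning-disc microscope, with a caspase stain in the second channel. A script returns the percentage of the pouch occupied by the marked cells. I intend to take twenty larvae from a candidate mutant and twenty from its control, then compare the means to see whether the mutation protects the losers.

Sort the larvae by sex first, and compare mutant with control within one sex and heat-shock batch. With recombination clones, as with flip-outs, males end up with far less Minute territory, so a mutant sample that happens to be mostly female would appear protected. This rests on one laboratory's work, so check it in your control siblings.

Test protection separately by scoring the apoptotic fraction of losers within two cell diameters of winners, including the basal planes. That measure does not detectably differ between sexes, and it can change while area stays put.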